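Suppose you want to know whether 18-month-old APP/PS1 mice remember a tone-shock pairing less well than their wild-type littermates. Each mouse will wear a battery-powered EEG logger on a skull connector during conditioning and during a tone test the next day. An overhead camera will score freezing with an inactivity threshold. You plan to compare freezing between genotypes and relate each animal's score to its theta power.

**1. Why might the freezing scores fail to measure memory?**

Equipment on the head can change how a mouse keeps still. Even adult male C57BL/6N mice move laboriously under a W2100 wireless transmitter, presumably because it is too much to hold up, and settle nose down or with the head tilted, leaning it on the floor or wall. Rest then looks like freezing, and the threshold counts both. A human scorer may well do no better. If this logger affects aged mice similarly, resting could conceal a memory deficit even though the EEG is excellent.

**2. What should you do before conditioning the cohort?**

Take three or four implanted, unconditioned mice of the study age, with both genotypes represented. Film each from the side in the test chamber for one full session with the logger and one without, counterbalancing the order. Compare time immobile and time with the head propped, and watch for labored walking.

If the logger produces propping or extra immobility, try a lighter model or a counterbalanced tether. Either might leave the problem in place, so film the comparison again with the new arrangement.

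**3. How does the outcome determine the design?**

If head posture is normal and mobility is about the same with and without the logger, score freezing as planned.

If the ambiguous postures remain, report no freezing from mice wearing it. Behavior can come from a separate cohort, at the cost of aligning EEG with freezing bouts and relating each animal's theta power to its own score. That design also does not show that the two cohorts learned equally. It does answer the genotype question, so in that event run age-matched mice of both genotypes through the same protocol without loggers, and compare tone EEG with baseline in the recorded animals.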